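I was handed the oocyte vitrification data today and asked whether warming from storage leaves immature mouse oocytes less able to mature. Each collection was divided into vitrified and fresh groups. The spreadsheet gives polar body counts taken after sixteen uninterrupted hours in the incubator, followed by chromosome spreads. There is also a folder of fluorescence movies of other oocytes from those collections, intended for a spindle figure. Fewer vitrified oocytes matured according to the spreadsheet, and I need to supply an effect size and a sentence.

The movies make me pause, because a manipulated oocyte can be more easily damaged by filming than its control. When an arrest is counted from recordings, equal exposure does not rule that out, and both groups have to be scored unfilmed.

But where did my counts come from? These oocytes spent the whole maturation period in the incubator, and the filmed ones were different cells. Imaging had no opportunity to produce the gap in the spreadsheet. I can make the usual two-group comparison without asking for more dishes.

First, I'll check the denominators. I want to know how many oocytes survived warming and how many went into culture, so that I can report survival separately from maturation.

Second, I'll check the polar body calls against the spreads, since an oocyte can extrude a body without segregating its chromosomes. The same scoring rule must apply to both groups.

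Third, for each collection I'll calculate the proportion maturing in the fresh group, p₁, and in the vitrified group, p₂. The deficit is p₁ − p₂. Its approximate standard error is √[p₁(1−p₁)/n₁ + p₂(1−p₂)/n₂], with n₁ and n₂ the numbers cultured.

Fourth, I'll plot those deficits to see whether the collections agree or one bad day drives the result. Oocytes collected together share a history, so my overall estimate will be the mean of the collection deficits, with a t interval across collections.

Finally, if that interval lies above zero, I'll write that vitrification and warming reduced maturation among surviving oocytes, giving the difference in percentage points. That sentence needs no caveat about live imaging. If the interval spans zero, I'll say that the reduction is uncertain and give the range.

The movies can still illustrate spindle behavior. I'll note in the legend that they show separate oocytes, and that any anaphase examples come from the subset able to divide.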